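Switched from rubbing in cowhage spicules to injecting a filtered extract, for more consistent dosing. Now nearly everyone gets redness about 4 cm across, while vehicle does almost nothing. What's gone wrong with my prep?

Quite possibly nothing is wrong with the prep, and the change of route is responsible. Cowhage is nearly flare-free only on spicules, which put a tiny amount of material around superficial nerve endings. An injection probably also reaches the deeper mechano-insensitive C-fibres that drive axon reflex flare, so redness 4 cm across is unsurprising and need not involve histamine. Your quiet vehicle control clears the needle and diluent.

If you need little flare, I would go back to spicules. Count 40 to 45 from one batch and rub them into a marked 1 cm² area for 45 seconds. For tighter dosing, load heat-inactivated spicules with a known concentration of mucunain or BAM8-22.

If you want to inject, use 50 µL of beta-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in sterile synthetic interstitial fluid at pH 7.4. Both largely spare those fibres and usually cause only local redness. Keep BAM8-22 that dilute, since it can release histamine, and pilot either against vehicle and histamine.

If you must keep the extract, try tenfold and hundredfold dilutions in 10 to 20 µL, though itch and flare may fall together. A wheal suggests that mast cell histamine is contributing, which matters if you chose cowhage to avoid that. To check, compare responses with placebo and with 10 mg cetirizine taken two to three hours beforehand, including histamine as a positive control.

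Other active plant material, such as serotonin, passes straight through a sterilising filter and could contribute too. Heat a portion to inactivate the protease, mucunain. If it loses its itch but still reddens the skin, remove the small molecules by desalting or using a 10 kDa spin filter, keeping the protein fraction. Check the finished extract's pH while you are there.

Contamination is less likely if the redness appears within minutes and fades within about an hour, but tender redness that builds over hours and lasts into the next day suggests endotoxin, which filtration does not remove. In that case, stop using the batch and have it tested. Make sure your approval covers injecting the extract and any added drugs, too.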